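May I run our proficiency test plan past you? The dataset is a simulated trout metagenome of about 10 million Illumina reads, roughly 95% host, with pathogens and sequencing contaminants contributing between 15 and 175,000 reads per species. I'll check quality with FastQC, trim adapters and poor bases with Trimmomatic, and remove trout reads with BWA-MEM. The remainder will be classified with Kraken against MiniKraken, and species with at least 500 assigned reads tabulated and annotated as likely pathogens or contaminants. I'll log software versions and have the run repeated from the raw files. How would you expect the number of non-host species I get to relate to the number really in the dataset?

I'd start by comparing the input range with your reporting rule. The rarest species contributes 15 reads, and you require 500. A cutoff is useful for suppressing stray matches, but does this one also remove real organisms? Here it must. A species with 15 reads falls more than thirtyfold short even if every read is classified perfectly, and the same goes, by a smaller margin, for anything else below 500.

The effective cutoff is higher still. Trimming loses some reads, MiniKraken's reduced k-mer set leaves some unclassified, and reads shared between close relatives are assigned at genus level or above. If, for illustration, half of a species' reads were assigned to it, it would need about 1,000 to appear. Any organism absent from the database can't be named correctly at any abundance.

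Could false positives make up the difference? An abundant organism might spill 500 reads onto a close relative, so you could gain an occasional wrong name. However, host removal and that high cutoff should eliminate most spurious calls, and an extra name wouldn't recover a missed species. Repeating the run will simply reproduce the same omissions.

For a proficiency test, I'd keep the full Kraken report and treat 500 reads as a higher-confidence tier. Review the hits below it by aligning their reads to reference genomes, checking that they match specifically and are spread across the genome. A simulated trout-only sample would help you judge the background.

As the plan stands, I'd expect you to report fewer non-host species than are really present. You should recover the abundant ones that the database covers and miss the rare ones, possibly including pathogens, with the size of the shortfall depending on how many lie below or near the cutoff.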